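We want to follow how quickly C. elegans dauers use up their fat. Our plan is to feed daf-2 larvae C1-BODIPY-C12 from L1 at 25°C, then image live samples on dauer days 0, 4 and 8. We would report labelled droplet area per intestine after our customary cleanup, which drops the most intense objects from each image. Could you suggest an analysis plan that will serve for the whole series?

Take out that cleanup, because it would corrupt your baseline. On day 0, which is 48 hours after plating at 25°C, the intense structures in daf-2 dauers fed this way are mostly lipid droplets. Rejecting them as gut granules would understate the starting reserve and distort every later percentage.

Whether the dye still marks mainly droplets on days 4 and 8 is unsettled. Begin by retaining the bright objects throughout, and grow daf-2; glo-4 animals in parallel, since they have no gut granules. Label both strains during development, while they still feed. At each time point, image them at the same age with identical settings.

If the bright pattern is still present in the double mutant, granules add little and you can go on scoring droplets. If it disappears only in the double mutant, do not report that day's bright signal as fat, and measure fixed siblings with Oil Red O across the series instead.

Count the bright day 0 structures as droplets, and accept each later day once it passes the glo-4 comparison.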